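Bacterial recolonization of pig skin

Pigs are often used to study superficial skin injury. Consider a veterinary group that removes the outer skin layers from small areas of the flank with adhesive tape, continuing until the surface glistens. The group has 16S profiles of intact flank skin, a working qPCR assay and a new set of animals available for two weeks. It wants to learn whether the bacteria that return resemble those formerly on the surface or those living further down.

The design needs two depths, one for the injury and a shallower one for the deep reference. Swabbing the fresh wound seems a natural way to sample deep bacteria, but they occupy mainly the outer stratum corneum, which the tape has just removed. That swab will probably fail or mostly contain contaminants, making every later sample look falsely distant. A surface reference alone can also understate recovery, since the returning community may resemble deeper layers.

On the human upper buttock, about 10 strips leave a community that can be sequenced, while about 15 leave bacterial DNA undetectable. The evidence is limited and laboratories report mixed results, so these counts must be recalibrated for pigs.

1. Strip separate pilot patches 0, 5, 10 and 15 times with consistent tape and pressure. Measure 16S load by qPCR beside air-exposed swabs, extending the series if the signal persists.
2. Adopt the deepest level reliably above the blanks as the deep reference.
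3. On day 0, mark three patches of about 2 cm² on one flank. Leave one intact, strip one to an intermediate depth, and strip one to the reference depth.
4. Immediately swab each once, using about 50 firm strokes of a moistened swab. Separate patches guard against one swabbing depleting or mixing the layers needed for the next.
5. On the other flank, strip four unswabbed patches to the injury depth. Sample a different one on days 1, 3, 7 and 14, with intact patches to estimate natural drift.
6. Process air blanks alongside the samples and confirm that every baseline exceeds them. If low yields require pre-amplification, check that it preserves composition.
7. Calculate weighted UniFrac distances from each follow-up to the same animal's surface and deep baselines, and report both trajectories.

A return to the surface composition may take longer than the two weeks observed.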